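Under the electron microscope, a reversed DNA replication fork appears as a four-way junction. BRCA-deficient cells can show few of them, and their return with the nuclease inhibitor mirin is read as proof that they were being degraded. But mirin also affects a competing restart pathway, possibly steering more forks into reversal, so the rescue can overstate degradation.

In stomach cells, a high dose of TPPO, used to block the channel TRPM5, increases the sodium signal on its own, perhaps through other channels. This masks any inhibition, and a channel that does contribute seems irrelevant.

Both readouts give the net result of everything that the inhibitor does. A side action in the expected direction exaggerates the target's role, and an opposing one conceals it.

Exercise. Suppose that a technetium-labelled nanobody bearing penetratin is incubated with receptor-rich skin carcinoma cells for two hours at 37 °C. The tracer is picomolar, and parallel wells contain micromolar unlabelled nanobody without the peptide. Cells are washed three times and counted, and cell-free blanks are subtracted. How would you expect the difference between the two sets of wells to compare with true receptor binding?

Solution. The unlabelled nanobody occupies the position of mirin or TPPO, and its possible side action is on binding elsewhere on the cell. Analogy cannot tell us the direction. That is a particular fact, known from limited evidence: peptide-free nanobody can reduce a penetratin conjugate's binding to nominally receptor-negative cells, probably because the nanobody takes part in nonspecific contacts. As with mirin, the side action adds to the intended one, so the difference may exceed true receptor binding. It is not a dependable lower bound, although incomplete competition can pull it downward.

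To estimate the excess, repeat both conditions on a receptor knockout, matching cell amount, concentrations, time and temperature. Then discount the drop seen there. With illustrative drops of 18 percentage points on receptor-rich cells and 5 on the knockout, you would report 18 points as blockable and, by this unvalidated correction, about 13 as receptor-specific.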